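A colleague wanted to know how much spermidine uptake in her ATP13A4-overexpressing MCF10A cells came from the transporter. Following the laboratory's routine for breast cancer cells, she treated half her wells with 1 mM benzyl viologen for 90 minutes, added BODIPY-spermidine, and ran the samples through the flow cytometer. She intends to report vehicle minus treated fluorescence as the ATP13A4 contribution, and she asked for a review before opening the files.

The experiment should be repeated with a different blocker. Her subtraction assumes that benzyl viologen stops ATP13A4-driven uptake. Although it can lower native uptake in breast cancer cells, she should expect little or no change in these overexpressers. She would then credit almost nothing to a transporter that can raise spermidine uptake roughly 25-fold. The drug may target a cell-specific step ahead of the pump, but this has not been established.

The better choice is methylglyoxal bis(guanylhydrazone), known as MGBG, which resembles spermidine and competes with it for uptake. She should proceed as follows.

1. Plate parental cells, wild-type overexpressers and cells expressing catalytically dead D486N. Give each line vehicle wells, blocker wells and probe-free background wells.
2. Use heat-inactivated serum to limit polyamine oxidation. Leave out aminoguanidine as a precaution, since it inhibits nitric oxide synthase, which supports endosomal uptake.
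3. Pretreat with 10 µM MGBG or vehicle for 30 minutes.
4. Add 1 µM BODIPY-spermidine for two hours, wash, and record mean fluorescence on the cytometer.
5. Check viability and keep exposures brief, because overexpression sensitizes cells to MGBG. Excess unlabeled spermidine is a risky replacement because it can kill them.
6. Subtract background, then take wild-type vehicle minus mutant vehicle as the ATP13A4 contribution.
7. Calculate the fraction blocked as 1 − (wild-type treated − mutant treated)/(wild-type vehicle − mutant vehicle).

MGBG should dim the wild-type cells while barely affecting the other two lines. If she needs more inhibition, she can titrate within tolerated doses. Whenever a drug does nothing despite a wide gap between wild type and mutant, she should trust the gap.

Her report should note that MGBG is not specific to ATP13A4 and also inhibits S-adenosylmethionine decarboxylase. Support for this approach comes from one overexpression background, without tests on purified protein, so any new line deserves a pilot with both compounds.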